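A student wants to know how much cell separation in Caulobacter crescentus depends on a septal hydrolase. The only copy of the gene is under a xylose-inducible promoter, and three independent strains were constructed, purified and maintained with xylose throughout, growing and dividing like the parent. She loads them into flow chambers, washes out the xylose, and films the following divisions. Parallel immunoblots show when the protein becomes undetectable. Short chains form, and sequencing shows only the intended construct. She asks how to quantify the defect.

An observed defect reflects the loss of the enzyme together with any adjustment cells have made while living without it. For a deletion mutant, that adjustment has every restreak in which to develop. A few passages can soften the phenotype without a detectable suppressor, which is why fresh isolates normally need comparing with their descendants.

These strains, however, received xylose until filming began. They were never passaged without the enzyme, and the movies capture their first divisions after its loss. She can analyze the data directly.

Each septum contributes one waiting time, equal to the time of separation minus the time constriction began. She should collect these for divisions starting after the protein becomes undetectable, and for the parent under the same medium switch. Septa still joined in the last frame have waited at least that long, so they enter a Kaplan-Meier curve as censored observations.

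She then compares the curves for each strain and reports the full chain-length distributions with time since washout. These describe the effect of depletion over the filmed interval, with no rebuilding or passage series needed.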